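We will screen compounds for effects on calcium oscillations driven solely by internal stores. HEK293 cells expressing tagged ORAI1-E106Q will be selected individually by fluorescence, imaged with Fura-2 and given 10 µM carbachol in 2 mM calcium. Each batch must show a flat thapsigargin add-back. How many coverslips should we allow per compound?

Untransfected cells are little worry, since each cell is selected by its tag. Replication, however, presupposes that something disabled in one test is disabled in all, although a remnant can suffice for a less demanding process. In mycobacteria, mutating a protein's export signal can abolish its release into the medium yet, for unresolved reasons, leave it in surface extracts.

Here spiking is the less demanding process, probably fed by influx too small for Fura-2. Entry blockers could therefore be reproducibly misclassified as acting on stores.

Although E106Q largely stops oscillations in HSG salivary cells, it inhibits them only partly in HEK293, even with a flat add-back. Before fixing numbers:

1. Record control, mutant and ORAI triple-knockout cells together.
2. Give spiking mutant cells 5 µM Gd3+.
3. If spiking stops, drop the stores-only premise and redesign the screen.
4. Estimate replication from variation between coverslips in the validated assay.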